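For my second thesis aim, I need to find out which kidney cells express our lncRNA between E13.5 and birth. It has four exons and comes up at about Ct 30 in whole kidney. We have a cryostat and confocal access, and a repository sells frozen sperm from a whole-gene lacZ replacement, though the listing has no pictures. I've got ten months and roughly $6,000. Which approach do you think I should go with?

I would use RNAscope on wild-type kidney cryosections. A Ct of 30 suggests either low expression throughout or expression in a small population, and single-molecule detection suits both. Recovering the lacZ line would probably take several thousand dollars and four to six months before you had embryos, with no assurance of signal. Whole-gene replacements often stain well, but one can be a good knockout and fail as a reporter even with the promoter intact, possibly through loss of regulatory elements. Its pattern would still need checking by in situ.

First, look in public fetal kidney single-cell data for candidate cell types, bearing in mind that rare lncRNAs often go undetected. Confirm which exons the kidney uses, then send that sequence for probe design. A standard probe needs about 1 kb of unique sequence, although roughly 300 bases can work. Allow around $3,000 to $4,000 for probes, a multiplex fluorescent kit and dyes, subject to a quote, leaving the rest for mice and imaging.

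Collect E13.5, E15.5, E17.5 and P0 kidneys, fix overnight in 4% paraformaldehyde at 4°C, sink in 30% sucrose, and cut at 10 to 14 µm onto Superfrost Plus slides. Pilot the stage with the best qPCR signal, with Ppib as the positive control and dapB as the negative. Then add markers such as Six2 for nephron progenitors, Foxd1 for stromal progenitors, Calb1 for ureteric epithelium and Nphs1 for podocytes. Put the lncRNA in far red, where autofluorescence is lower, and mount several stages together to save reagent. This should take about four to five months.

If background hides the dots, switch to the chromogenic red assay. HCR is a cheaper alternative if the transcript accommodates 20 or more probe pairs, while BaseScope is better if little unique sequence is available. I would buy the sperm only if your thesis also needs the knockout phenotype, and ask for staining images from that exact allele before counting on its reporter.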